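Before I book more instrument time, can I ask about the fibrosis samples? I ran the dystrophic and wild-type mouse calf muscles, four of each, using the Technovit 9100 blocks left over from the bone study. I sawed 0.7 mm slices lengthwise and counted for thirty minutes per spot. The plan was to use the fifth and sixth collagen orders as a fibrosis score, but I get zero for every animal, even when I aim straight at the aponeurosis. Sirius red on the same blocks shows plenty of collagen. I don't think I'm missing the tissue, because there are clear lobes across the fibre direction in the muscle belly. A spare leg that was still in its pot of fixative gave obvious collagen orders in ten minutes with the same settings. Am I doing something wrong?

Your measurement sounds fine, and the spare leg points to the embedding. Technovit 9100 can erase the collagen orders while Sirius red still stains, so your zeros say nothing about fibrosis. The mechanism is unclear, as dehydration alone usually leaves some orders. The lobes probably come from the muscle filament lattice, which can survive with its peaks shifted to roughly 0.25 and 0.43 nm⁻¹.

Longer counts are unlikely to help. Before booking a full run:

1. Reintegrate a narrow sector along the aponeurosis, subtract a resin blank and search 0.25 to 0.9 nm⁻¹, in case any weak, shifted orders remain.
2. Deplasticise one slice in several changes of 2-methoxyethyl acetate, rehydrate through graded ethanol and measure it sealed in PBS beside the spare leg. Recovery may fail or be too uneven for scoring.

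Expect to score these eight by Sirius red area fraction instead, excluding the aponeurosis. For future animals, measure fixed tissue wet and embed afterwards.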